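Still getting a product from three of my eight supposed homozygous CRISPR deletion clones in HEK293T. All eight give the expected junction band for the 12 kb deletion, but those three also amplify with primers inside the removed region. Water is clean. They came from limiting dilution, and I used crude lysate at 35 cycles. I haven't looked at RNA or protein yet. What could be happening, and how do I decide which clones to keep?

Most likely those three still carry a copy of the region. HEK293T is roughly triploid, and a junction band shows only that at least one allele has the deletion.

The possibilities, likeliest first, are:

1. An allele is undeleted, often with small indels at the cut sites. PCR across each cut site, using one primer outside and one inside, will give a product. Drop the clone or retarget it with new guides, as the old sites may be destroyed.
2. The clone is mixed, which is common after limiting dilution. Cut site PCRs will also be positive, but the internal copy number may be well below one per cell. Subcloning can rescue it.
3. The fragment has inverted or reinserted elsewhere. Internal primers work, but both normal cut site PCRs fail. Test for inversion by pairing each outside primer with the internal primer that normally faces the same way. I'd drop these clones.
4. Trace parental DNA got into the lysates, or the primers amplify a related sequence. Clean water doesn't exclude either, although five negative clones argue against a pseudogene. Fresh DNA and sequencing the band will settle it.

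The quickest way to sort them is to purify DNA from all eight and run qPCR for two internal amplicons against a reference locus, with parental cells as the calibrator. A retained allele should give roughly a quarter to a half of the parental signal, whereas a few percent suggests mixed cells or contamination. Without qPCR, use equal DNA inputs at 28 to 30 cycles beside a parental dilution series.

Keep clones with a sequenced junction, no internal signal and a good reference amplification, since crude lysate can also give false negatives. Freeze the five apparently clean clones now, confirm loss of transcript by RT-qPCR and protein by western where applicable, and take three forward independently. If those hold up, the other three aren't worth rescuing.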